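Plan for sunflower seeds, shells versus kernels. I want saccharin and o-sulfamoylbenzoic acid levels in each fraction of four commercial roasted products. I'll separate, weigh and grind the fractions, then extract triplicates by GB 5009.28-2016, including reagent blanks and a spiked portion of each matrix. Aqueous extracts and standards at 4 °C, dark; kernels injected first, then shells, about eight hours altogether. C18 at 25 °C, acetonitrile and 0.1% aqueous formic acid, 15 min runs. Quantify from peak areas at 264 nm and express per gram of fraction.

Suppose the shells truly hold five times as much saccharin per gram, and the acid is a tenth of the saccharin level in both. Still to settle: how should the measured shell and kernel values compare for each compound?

Let's put the clock beside the chemistry. Our 24 extracts take six hours at 15 minutes each, with standards, blanks and spikes bringing us to roughly eight or a little more. Shells wait about four hours longer than kernels on average, so any decay would count against them.

How fast would it need to be? To turn fivefold into fourfold, we need a 20% loss in four hours, which means a half-life of about twelve hours. The acid is more sensitive, since converting just 1% of the saccharin would raise it by about 10%. But saccharin hydrolysis needs heat or harsh pH to proceed appreciably, and our extracts are cold, dark and mild. Even 1% in that interval is implausible. The acid should likewise hold steady, and a few minutes in dilute formic acid at 25 °C adds little. Reinjecting an early extract at the end would confirm this.

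Now let's try rough amounts. If kernels contain 200 mg/kg and we make 2 g up to 50 ml, we get 8 μg/ml saccharin and 0.8 μg/ml acid. Shells give 40 and 4 μg/ml. Those are far below solubility limits and should not overload the column or detector. The kernel acid is the weakest peak, so it could fall below quantification in a lightly sweetened product, in which case we report a bound on the ratio.

Could the fractions extract differently? Shells soak up water and kernels carry fat, but both analytes dissolve readily in a large excess of water. A recovery difference of ten percent would give roughly 4.5 to 5.5, and our matrix spikes should expose substantially larger procedural losses.

We should therefore measure about five times as much saccharin per gram in shells as in kernels, and about five times as much acid too, with the acid near a tenth of the saccharin in each. The injection order should not materially shift either ratio.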